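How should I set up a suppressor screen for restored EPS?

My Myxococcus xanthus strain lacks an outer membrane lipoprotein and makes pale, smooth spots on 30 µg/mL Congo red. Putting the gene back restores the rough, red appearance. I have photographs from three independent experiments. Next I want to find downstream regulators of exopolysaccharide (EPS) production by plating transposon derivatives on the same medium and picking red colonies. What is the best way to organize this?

A red spot develops when cells survive on the dye, multiply and accumulate material that binds it. Failure at any stage can leave a pale patch. At 30 µg/mL, Congo red can inhibit cells with a damaged envelope, so your screen could recover dye-resistant derivatives of a strain whose EPS was always normal. Restoring the lipoprotein would correct either defect. Establish which one you would be suppressing first.

1. Spot the parent, deletion, complemented strain and a known EPS-negative strain on matched agar with and without Congo red. Note growth and color separately after five days at 33°C.

2. Count survivors even if those spots look healthy, since a dense inoculum can mask substantial death. This matters especially for your screen, where colonies must arise from single cells. Plate tenfold dilutions in triplicate on 1.5% agar with and without dye. For each strain, calculate E = (CFU/mL with dye)/(CFU/mL without). Fold sensitivity is E(parent)/E(mutant).

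3. Grow the same strains on separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue. The negative control should stain poorly, and all strains should grow similarly. Reduce any dye that inhibits them.

4. If the deletion is sensitive, compare it with the parent on vancomycin, rifampin and ampicillin. Increased susceptibility to just the first two, which are bulky or hydrophobic, supports a leaky outer membrane. Use several probes, because any one may miss the defect.

Go ahead with an EPS screen if both alternative stains are weak despite comparable growth. If the strain is also Congo red sensitive, screen on a stain it tolerates. If survival is low and the other stains are normal, you have no detectable EPS defect to suppress, although plates can miss modest changes. There is little evidence on how often this happens, so let your own counts decide.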